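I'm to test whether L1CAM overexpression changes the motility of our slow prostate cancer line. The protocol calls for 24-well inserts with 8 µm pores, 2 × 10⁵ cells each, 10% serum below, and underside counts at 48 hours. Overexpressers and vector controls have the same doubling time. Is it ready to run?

Unequal growth would be the usual objection, but the matching doubling times dispose of that. What bothers me is that my groups may differ in a second property that feeds the readout. A score credits any such property to whatever it's named after. In brain MRI, an index of water movement along vessels reads high wherever nerve fibres cross in the same direction.

My count rewards staying unattached as well as moving. L1CAM is an adhesion molecule, and this many cells carpet the membrane, so the overexpressers will probably hold each other on top. I could report that L1CAM slows cells when it speeds them up.

So it isn't ready. I'll seed 2 × 10⁴ per insert, with 2 × 10⁵ alongside, and pilot both lines at 4, 8 and 16 hours. I'll look before swabbing, and take the earliest countable time at which the sparse cells remain mostly single. If the densities disagree, I'll report both and use the sparse result for individual motility.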